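Dear student,

A label can be least dependable in the very cells that have suffered most. Consider microglia, the brain's immune cells, which are normally collected by their surface CD11b. If they develop without the actin regulator Arp2/3, a subset loses much of that protein. Nobody has established why, but conventional collection risks leaving out the most abnormal cells.

The general difficulty is that the condition being studied can change who gets studied. Now to your proposal.

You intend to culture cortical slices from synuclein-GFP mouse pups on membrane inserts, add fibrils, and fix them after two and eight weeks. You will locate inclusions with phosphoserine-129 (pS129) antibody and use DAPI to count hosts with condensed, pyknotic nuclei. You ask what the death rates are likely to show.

You too would be judging a population through only its labelled members, which makes it seem healthier if the sickest go unlabelled. Read pS129 for CD11b, and dying hosts for the abnormal microglia. In fibril-seeded A53T synuclein-GFP mice, a small fraction of inclusions lacks pS129 and often lies in pyknotic cells. That association is unexplained, so for slices I can only suspect that your rates will run low.

You can settle it. Identify inclusions by concentrated or flame-shaped GFP, using unseeded slices to set thresholds, and reveal pS129 only afterwards. Compare pyknosis in positive and negative hosts. If the bias carries over, the negatives should show more. Keep both in your total. Identify astrocytes with GFAP as well, and report them separately. In the living mouse they hold most late inclusions and greatly outlast affected neurons, so a falling pooled rate might simply reflect accumulating survivors.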